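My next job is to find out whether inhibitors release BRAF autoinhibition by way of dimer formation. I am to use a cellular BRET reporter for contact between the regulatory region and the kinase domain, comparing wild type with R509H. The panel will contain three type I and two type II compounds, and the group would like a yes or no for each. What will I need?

A quick answer would label every weakened response dimer-dependent and every surviving one dimer-independent, and either label could be wrong. With purified kinase domain, R509H costs representative type I inhibitors roughly four- to sevenfold in binding. Representative type II inhibitors keep their affinity, but they still dimerize the mutant in cells. So I need binding and dimer measurements for all five compounds.

I'll start with time-resolved FRET on both His-tagged kinase domains: 50 nM protein, 2 nM europium anti-His antibody and 60 nM Alexa Fluor 647 ATP-site tracer. My buffer will be 50 mM HEPES pH 7.5, 100 mM NaCl, 3 mM DTT, 10 mM MgCl2, 1 mM EDTA and 0.01% Brij-35.

After an hour with titrated inhibitor at room temperature, I'll excite at 340 nm and read 665/615 nm, subtract antibody-plus-tracer blanks, normalize to vehicle and fit four-parameter curves. If IC50 values approach the protein concentration, differences could be hidden, and I'll use less protein. Each protein needs its own tracer Kd, which gives Ki = IC50 / (1 + [tracer]/Kd) when depletion is small.

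Next I'll run dimerization BRET with membrane-targeted kinase domains, allowing two hours of drug at 37 °C. The autoinhibition reporter gets the same doses, with both variants.

Only a compound that binds R509H normally and fails to dimerize it earns a direct reading: lost release supports dependence, and retained release supports independence. Remaining dimers make the test inconclusive. For weaker binders, I'll first try the still unvalidated fix of using doses confirmed to saturate both proteins in cells, then change compound or mutant.

For supporting evidence, I can test dimer-enhancing E586K without drug and compare dimerization and release potencies across the panel. I'll give the group a verdict where the checks pass, and the curves marked "unresolved" everywhere else.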